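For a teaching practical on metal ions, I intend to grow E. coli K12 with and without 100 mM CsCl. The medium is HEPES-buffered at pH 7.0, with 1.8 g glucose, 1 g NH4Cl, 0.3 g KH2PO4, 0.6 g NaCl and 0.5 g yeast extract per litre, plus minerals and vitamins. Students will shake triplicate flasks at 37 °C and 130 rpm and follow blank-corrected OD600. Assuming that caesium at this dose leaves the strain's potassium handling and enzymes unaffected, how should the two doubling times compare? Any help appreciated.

I first ask what else differs between the flasks once specific caesium toxicity is set aside. The treated culture also receives 100 mM chloride, higher ionic strength and roughly 185 mOsm/kg of extra solute. Could that slow growth enough to look like a caesium effect?

The listed nutrients and salts contribute roughly 75 mOsm/kg, and a typical HEPES concentration might bring the total to 100 to 200. Adding CsCl therefore takes the medium to roughly 300 to 400, which is comfortable for E. coli and comparable to ordinary LB. I would expect substantial osmotic slowing only with around 300 mM or more of added salt. Adjustment to this smaller increase involves potassium uptake, but the medium supplies about 2 mM, and I am assuming that uptake works normally. There might be a brief adjustment after inoculation, with little effect on the exponential rate.

Next I wonder whether OD600 means the same thing in both flasks. CsCl does not absorb at 600 nm, but it raises the refractive index and may slightly alter cell size, and a blank cannot correct the resulting change in scattering. However, the index shift is only about 0.001, and any constant change in OD per cell drops out of the slope of log OD against time. That error really does cancel.

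So, under your assumption, I expect essentially the same doubling time with and without CsCl, probably within about 10%, which a class may not resolve. Have students fit the early exponential phase, before oxygen or glucose becomes limiting. If the caesium flasks grow markedly more slowly, I would question the assumption, since caesium outnumbers potassium about 45 to 1, rather than blame osmolality. A flask with 100 mM extra NaCl would demonstrate that distinction nicely.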